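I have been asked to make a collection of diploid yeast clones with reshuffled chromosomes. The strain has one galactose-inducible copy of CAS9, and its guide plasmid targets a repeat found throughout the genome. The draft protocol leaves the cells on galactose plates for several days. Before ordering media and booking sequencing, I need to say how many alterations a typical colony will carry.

I could scale the yield by the hours of induction, but that assumes the survivors keep cutting. Cells that keep cutting mostly die, and most colonies will have lost CAS9. Are they just undamaged escapers, then? That does not follow either. Cutting provokes loss of heterozygosity and chromosome loss, and either can remove a lone CAS9 copy. A typical survivor probably takes a few hits, sheds the gene and stops changing.

So my estimate is about three alterations per clone, excluding aneuploidy, which is also what a short pulse gives. Most cells survive a pulse, whereas only about one in a thousand survives days of induction.

I will change the protocol to two to four hours in galactose, followed by glucose and removal of the guide plasmid. If we keep the galactose plates, I must plate a thousand times more cells, retain the CAS9-negative clones and tally the selected loss event separately.

These figures rest on little evidence and may not fit our guide or background, so I will sequence a pilot batch first.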